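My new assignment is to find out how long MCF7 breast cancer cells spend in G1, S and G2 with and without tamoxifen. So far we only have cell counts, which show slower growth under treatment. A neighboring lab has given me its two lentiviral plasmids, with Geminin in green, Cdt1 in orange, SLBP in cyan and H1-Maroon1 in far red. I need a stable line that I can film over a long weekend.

The standard move would be to use both plasmids as they are and sort on far red, but that could select for slow growth, the very thing I am measuring. Stable lentiviral H1-Maroon1 can hold back U2OS cells. The evidence is slight and does not establish harm in MCF7. Still, I have no need to see condensed chromosomes, and the three-color design works in MCF7, so the risk buys me little.

First I will take the fusion out of the SLBP plasmid. That means confirming the EcoRI sites, digesting, recovering the backbone from a gel, ligating and sequencing across the closure. With no steady color left, I will put SV40-driven markers into the MluI sites, neomycin resistance alongside SLBP and hygromycin resistance alongside Geminin/Cdt1.

Then I will make the two viruses separately, add both and select for four to seven days. My kill curves will bracket 200 µg/mL G418 and 150 µg/mL hygromycin, because these cells may need different doses.

For the sort I want an asynchronous flask split at least two days earlier. I will plot Geminin against SLBP, color by Cdt1 and take the cycling loop. The Geminin-low cells blazing in orange and cyan will look like my best G1 expressers, yet such cells tend to divide late or never, which would mimic a tamoxifen response. I will gate them out, finding the edge in a parallel dish by weak Ki67, strong p21 and enlarged nuclei.

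I will freeze vials promptly and swap in freshly thawed, re-sorted cells before a month is up. For analysis, I will merge the three channels to outline nuclei, take background from a ring around each and check tracks through cytokinesis.

Tamoxifen goes on only after I have compared growth with parental MCF7, checked the gates with a DNA stain and filmed one whole untreated weekend.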